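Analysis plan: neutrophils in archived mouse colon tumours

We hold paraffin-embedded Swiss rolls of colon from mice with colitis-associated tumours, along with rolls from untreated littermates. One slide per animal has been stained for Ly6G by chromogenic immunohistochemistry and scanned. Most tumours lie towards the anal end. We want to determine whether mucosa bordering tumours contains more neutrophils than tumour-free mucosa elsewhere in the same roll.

Ly6G signal along a Swiss roll can arise from both neutrophils and epithelium. Distal colonocytes express the RNA and protein strongly even in untreated mice, whereas proximal epithelium is largely negative. Comparing distal tumour borders with more proximal mucosa could therefore show enrichment from location alone.

The primary count will come from new sections co-stained for neutrophil elastase, E-cadherin and DAPI. Epithelial cells will be assigned first, and a neutrophil must be elastase-positive and E-cadherin-negative. S100A8 alone will not be substituted, because inflamed epithelium can express it. An observer will score intraepithelial cells and crypt abscesses and verify nuclear shape in a subset.

Border and comparison regions will be matched as closely as possible for distance from the anus. Counts will be divided by muscularis mucosae length and compared within each mouse.

Epithelial Ly6G staining needs local confirmation in paraffin, and this counting scheme has not been benchmarked. We will first run the panel with our Ly6G clone on untreated proximal, untreated distal and inflamed regions, proceeding once untreated distal mucosa yields almost no neutrophils and inflamed tissue shows clearly identifiable ones.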